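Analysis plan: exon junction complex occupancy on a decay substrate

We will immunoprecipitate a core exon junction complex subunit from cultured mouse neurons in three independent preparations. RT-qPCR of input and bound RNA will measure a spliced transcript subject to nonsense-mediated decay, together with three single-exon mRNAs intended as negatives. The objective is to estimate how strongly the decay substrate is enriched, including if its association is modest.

Each lysate will also supply an equal aliquot for immunoprecipitation (IP) with the same mass of an irrelevant antibody. Single-exon status alone will not qualify a negative, because human intronless RNAs, taken as a group, crosslink to eIF4A3 and Casc3 above control levels. We expect similar behavior in mouse neurons but will test it, since findings vary among laboratories and some such transcripts appear negative. A twofold-enriched reference would roughly halve our estimate and could conceal modest binding.

After confirming near-100% amplification efficiency, we will calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP. Each transcript's enrichment will be its specific recovery divided by its control recovery, and both will be tabulated. Where a control is too low to quantify, we will substitute the quantification limit and report a minimum enrichment.

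Only single-exon mRNAs recovered at control level will be accepted as background. If none qualifies, our first choice of denominator will be the decay substrate's own recovery with the irrelevant antibody.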